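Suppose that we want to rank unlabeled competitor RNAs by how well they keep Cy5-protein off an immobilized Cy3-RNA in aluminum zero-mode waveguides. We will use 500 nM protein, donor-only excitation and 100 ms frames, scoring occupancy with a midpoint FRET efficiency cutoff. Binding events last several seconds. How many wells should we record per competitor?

Missed events are a small concern, because a typical visit spans dozens of frames. More important is that the measurement takes place in a tiny container, whose walls can gather dissolved molecules and contribute a signal. Indocyanine green in narrow PTFE tubing, for example, can image as a ring with a shifted spectrum, probably because it coats the tube.

Here, wall-bound protein raises the acceptor intensity A, even with donor-only excitation, while the donor intensity D stays put. Empty RNA is scored as occupied, so good competitors look weak however many wells are averaged.

Fix the scoring first by requiring a donor drop. Correct for background and bleed-through, discard donor blinks and bleaching, and take each trace's upper donor plateau median as D0. Calculate A × (D − D0)², and set one threshold per trace between the baseline and clearly anticorrelated events. Then use the well-to-well variance of a pilot scored this way to choose the number of wells.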